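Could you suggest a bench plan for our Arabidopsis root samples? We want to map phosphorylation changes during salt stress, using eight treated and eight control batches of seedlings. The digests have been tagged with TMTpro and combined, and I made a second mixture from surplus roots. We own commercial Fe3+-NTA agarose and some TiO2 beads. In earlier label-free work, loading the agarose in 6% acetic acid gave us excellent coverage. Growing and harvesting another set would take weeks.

Most people would begin with the buffer that served them before, see a high percentage of phosphopeptides, and carry on. Yet TMT-tagged phosphopeptides can pass through Fe3+-NTA in 6% acetic acid, and through TiO2 under its customary conditions. What remains may still be pure, with believable salt-to-control ratios, because the loss affects every channel together.

Gentler loading is the change to test. Its support comes from human cell digests with six-plex TMT on homemade silica tips. Your organism, tag and resin all differ, so let the surplus mixture decide.

1. Prepare 0.5% acetic acid by diluting 250 µL of glacial acid to 50 mL in water. Leave out acetonitrile and confirm a pH close to 3.
2. Desalt the surplus mixture and dry two equal portions. Dissolve one in the new buffer and one in your old buffer.
3. Apply them to equal amounts of charged agarose, each equilibrated in the matching buffer, and collect the unbound liquid.
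4. Rinse with 1% trifluoroacetic acid in 80% acetonitrile and then 0.5% acetic acid, adding these rinses to the corresponding unbound liquid.
5. Release the phosphopeptides with 200 mM ammonium dihydrogen phosphate and desalt them.
6. Dry and desalt both unbound fractions, then put each through another enrichment with 0.5% loading.
7. Analyze all four eluates. Compare the first eluates for phosphopeptide numbers, specificity and areas of common precursors. Estimate each peptide's recovery as first-eluate area ÷ (first-eluate area + second-eluate area).

This calculation flatters recovery by overlooking anything that escapes twice. If you need the true yield, compare TMTpro-labeled phosphopeptide standards introduced before enrichment with the same amount introduced afterward.

Process the salt experiment in whichever buffer recovers more at acceptable specificity, and freeze its unbound fraction. Leave the TiO2 aside, because this recipe does not transfer to it.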